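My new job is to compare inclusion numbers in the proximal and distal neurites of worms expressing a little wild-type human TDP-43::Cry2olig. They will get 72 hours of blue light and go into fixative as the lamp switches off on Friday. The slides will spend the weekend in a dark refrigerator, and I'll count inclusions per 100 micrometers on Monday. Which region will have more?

Does the weekend matter? It would for living worms, whose neurite inclusions look immobile in a one-minute photobleaching test yet vanish after about twelve hours without light. Findings vary between labs, so for a live assay I would start at lights-off, finish within six hours and check that window by counting in our strain.

These animals, though, are fixed the moment illumination ends. Monday's slides will show what the neurites contained on Friday, and no dark time course is needed. I'll keep the booking and compare the two regions as planned.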